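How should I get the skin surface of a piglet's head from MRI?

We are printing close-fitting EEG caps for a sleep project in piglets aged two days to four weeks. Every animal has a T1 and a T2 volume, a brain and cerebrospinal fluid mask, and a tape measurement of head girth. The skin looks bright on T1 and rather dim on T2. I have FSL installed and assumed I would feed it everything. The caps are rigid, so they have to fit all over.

Threshold the T1 automatically, and leave the T2 out unless you can show that it improves the surface.

In human newborns, giving FSL Betsurf both contrasts can nearly double the average scalp error compared with T1 alone. A possible reason is that a weak T2 edge drags the fit off a good T1 edge, and your dim T2 skin raises the same concern. Thresholding tends to equal T1-only Betsurf on average while making much smaller worst mistakes. The human evidence is limited and may not carry over to pigs, so the procedure includes a check.

1. Set aside scans in which the scalp is cut off, swollen or distorted by movement.
2. For each candidate T1 threshold, calculate w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions of voxels below and above it, and m0 and m1 are their mean intensities. Keep the threshold with the highest score.
3. Fill the resulting mask in all three planes and take its outermost layer of voxels. If you also want a combined skull and scalp layer, subtract your brain and fluid mask from the filled head.
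4. Run Betsurf with and without T2 for comparison. It assumes human anatomy, so inspect its registration first.
5. Hand-trace about three piglets at each of four ages. Have colleagues repeat two tracings to show how closely people agree. Tracing on T1 may favour the T1 methods.
6. Measure nearest-boundary distances from manual to automatic surfaces and back. Plot each animal's mean, 95th percentile and maximum against age.
7. Where means are similar, take the method with the smallest tail errors. A single large dent can ruin a rigid cap while barely changing the mean.
8. Compare model girths with your tape values, looking at both correlation and any consistent offset.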